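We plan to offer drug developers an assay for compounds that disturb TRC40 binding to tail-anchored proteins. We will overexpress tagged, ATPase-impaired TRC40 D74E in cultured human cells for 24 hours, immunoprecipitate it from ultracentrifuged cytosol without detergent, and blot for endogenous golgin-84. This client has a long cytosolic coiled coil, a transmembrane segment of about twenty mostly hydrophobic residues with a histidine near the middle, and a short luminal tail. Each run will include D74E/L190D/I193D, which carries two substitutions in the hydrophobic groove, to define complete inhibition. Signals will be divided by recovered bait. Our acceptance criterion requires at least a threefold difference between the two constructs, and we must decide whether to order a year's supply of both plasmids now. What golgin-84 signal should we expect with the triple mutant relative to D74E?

The obvious expectation is a large loss. D74E traps clients because release depends on the ATPase cycle, and two aspartates in the groove should repel a hydrophobic segment. However, the assay measures everything that keeps golgin-84 on the beads, which need not depend on those two residues.

Mature golgin-84 in Golgi membranes is an unlikely source of background, because ultracentrifugation removes most vesicles. Unequal bait expression is largely handled by normalisation. Neither gives much reason to doubt the control.

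The soluble complex is harder to dismiss. The groove is long and flexible, so two substitutions leave considerable hydrophobic surface. This client also has a histidine midway along its transmembrane segment. Although mostly uncharged at cytosolic pH, it could hydrogen-bond to an introduced aspartate, or become protonated beside it, making the altered groove more tolerable than it would be for a uniformly hydrophobic client.

The long coiled coil offers another possible route to the beads, either by contacting TRC40 outside the groove or by pairing with another bound golgin molecule. Tagged TRC40 may also dimerise with endogenous protein, restoring part of the groove. These are inferred risks, but nothing in the protocol excludes them. Overexpression for 24 hours favours occupancy despite weaker affinity, the D74E trap remains, and detergent-free handling preserves weak contacts. Dividing by bait corrects none of this.

The best prediction is therefore that golgin-84 will be substantially retained, at roughly the D74E level and above the one-third needed to pass. Confidence is moderate, about two chances in three of failing the criterion, and lower for any particular mechanism. The triple mutant cannot yet be taken to define complete inhibition.

The year's order should wait for a small replicated comparison of both constructs. That pilot should include a blot for a conventional client such as syntaxin 5, whose loss alongside retained golgin-84 would show that the mutant works but this client is unsuitable.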